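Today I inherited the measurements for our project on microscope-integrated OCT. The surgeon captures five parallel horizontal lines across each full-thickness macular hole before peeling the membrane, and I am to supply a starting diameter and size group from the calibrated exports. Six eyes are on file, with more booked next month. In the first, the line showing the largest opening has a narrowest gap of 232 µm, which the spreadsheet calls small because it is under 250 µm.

All five lines run the same way, and the hole has no reason to line up with the microscope. What I need is the waist along its widest meridian. If the hole is oval and lies at an angle, every line crosses a shorter span, and with only five they may straddle the center too. Both errors make the reading low, and remeasuring the exports will cure neither. This first hole could easily be medium.

For the coming cases, I will ask for about 24 radial sections centered on the hole, or a single centered line rotated in steps of 7.5°. I will view them at 1:1 µm scale, discard decentered sets, and select the direction with the widest hole. My caliper goes across the narrowest part of that section, parallel to the pigment epithelium and clear of any operculum.

The six existing readings stay as approximate lower bounds, with the first entered as "232 µm, five horizontal lines, may well be medium." The usual allowance of roughly 50 µm is thinly supported even for clinic rasters, and I cannot assume it fits this instrument. I will collect both patterns in the new eyes, average radial minus horizontal, and see whether the difference changes with size.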